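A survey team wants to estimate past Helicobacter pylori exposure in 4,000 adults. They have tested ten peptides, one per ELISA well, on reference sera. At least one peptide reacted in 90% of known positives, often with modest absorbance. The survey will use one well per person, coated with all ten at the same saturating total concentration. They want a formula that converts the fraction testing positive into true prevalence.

The 90% came from separate wells, but the survey peptides will share a surface. Prevalence p yields a positive fraction q = p × Se + (1 − p)(1 − Sp), so p = (q + Sp − 1)/(Se + Sp − 1). Sensitivity Se and specificity Sp must describe the mixed well.

Among N equimolar peptides, a neighbor matches with probability about 1/N, here one tenth. Antibodies probably hold by one arm more often and wash away, even with antigen in excess. Mixed signal therefore typically equals the serum's best individual signal B times a retention r below one. Detection requires B > C/r, where C is the mixture's cutoff. Strong peptides mostly clear this bar, whereas moderate ones can lose twenty sensitivity points or more. Assuming 90% when Se is really 70% would understate prevalence by over a fifth.

Losses vary between laboratories, so run the mixture beside its members on the same sera, subtract each serum's no-peptide background, and set C from negatives. If too many positives disappear, try only the strong peptides or keep separate wells. Measure Se and Sp on independent sera before calculating p.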